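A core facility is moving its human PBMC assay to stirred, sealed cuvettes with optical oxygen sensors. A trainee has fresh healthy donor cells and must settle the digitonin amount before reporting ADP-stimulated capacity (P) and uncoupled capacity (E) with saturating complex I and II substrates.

**Why not titrate to maximal respiration with succinate and ADP, as usual?** The PBMC response is biphasic, and its maximum overdoses the cells, leaving E below P in the complete assay.

**What should the trainee do instead?** She should run the complete assay at several lower doses, one per cuvette, and take the dose where E approximately equals P and both stay high.

**How would she recognize a wrong dose?** Insufficient digitonin limits ADP access, so P trails E. Excess lowers E first and then both, making even matching rates misleading.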